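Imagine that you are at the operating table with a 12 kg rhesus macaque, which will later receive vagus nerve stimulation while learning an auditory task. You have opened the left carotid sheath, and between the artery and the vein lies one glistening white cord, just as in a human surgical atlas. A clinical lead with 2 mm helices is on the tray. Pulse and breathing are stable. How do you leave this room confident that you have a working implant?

Seeing only one cord in a rhesus should make you ask where the sympathetic trunk went. In this species it usually runs beside the vagus, and in a sizable minority the two merge. Wrap that cord intact and you may stimulate both, speeding a heart you expected to slow.

So begin by bluntly freeing about 3 cm with vessel loops. Use magnification to follow the trunk through the entire exposure, because it can join partway. If it is distinct, dissect it away. If it is fused, delicately open the shared adventitia or epineurium and ease the nerves apart, protecting their fascicles. You were taught to preserve the epineurium, and this is an exception. Now seat both contacts, then the anchor, and see that the trunk is outside all three.

Expect an impedance of roughly 1.4 to 3.4 kΩ at 1 kHz. That tells you about electrical contact, but two nerves can pass as easily as one.

Next, have the animal breathing spontaneously on propofol. Deliver biphasic pulses at 30 Hz, 100 µs per phase, for 30 seconds, with at least 30 quiet seconds on either side. Why so long? Breathing takes about 15 seconds to start slowing.

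Climb from 0.2 mA, repeating trains, and compute 100 × (rate − baseline) / baseline. You want a reproducible respiratory fall greater than 20%. It usually arrives around 0.8 to 1.2 mA, and breathing often roughly halves. The heart slows by only a few percent, so never add current to obtain bradycardia. If it accelerates, search for enclosed sympathetic tissue, reseat, and test again.

From about two weeks, check the awake animal with 10-second trains and nasal capnography. Falling expired carbon dioxide, around 0.5 to 1 mA, is more dependable than rate. Stop if you see discomfort.

The evidence is sparse, particularly for cardiac reversal, so verify each animal's responses. They may differ on the right side, with other anesthetics, or in other species. Even a clean result cannot exclude sympathetic fibers inside the vagus itself.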